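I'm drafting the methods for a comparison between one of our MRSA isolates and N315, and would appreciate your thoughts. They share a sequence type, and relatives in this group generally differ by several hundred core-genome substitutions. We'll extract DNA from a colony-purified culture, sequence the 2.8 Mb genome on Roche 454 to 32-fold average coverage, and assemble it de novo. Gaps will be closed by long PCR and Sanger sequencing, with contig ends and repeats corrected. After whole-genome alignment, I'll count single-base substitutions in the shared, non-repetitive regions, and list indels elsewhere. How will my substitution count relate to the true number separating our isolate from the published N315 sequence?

Roche 454 sequencing infers the length of each run of identical bases from the brightness of a light flash, so its characteristic mistakes are insertions and deletions in homopolymers. Some will survive in an AT-rich genome like yours, but they will fall in your separate indel list. Substitution errors are much rarer, and a 32-fold consensus removes nearly all of them, while excluding repeats removes the main source of misalignment. Any remaining false calls should be few beside several hundred real differences. Your count should therefore closely match the true number of substitutions separating your isolate from the published N315 sequence across the shared, non-repetitive regions.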